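A quick look at a DNA repair assay could persuade you that a faulty protein is sound. At ordinary salt levels the mutant keeps up with the normal protein, possibly because its weakened contacts still hold. Modestly higher salt separates the two.

An antifungal can be misjudged too. It seems inert against the yeast Cryptococcus in air, but inhibits it at the carbon dioxide concentration of the body, possibly through membrane changes. Each assay misses something real because a relevant background condition is absent.

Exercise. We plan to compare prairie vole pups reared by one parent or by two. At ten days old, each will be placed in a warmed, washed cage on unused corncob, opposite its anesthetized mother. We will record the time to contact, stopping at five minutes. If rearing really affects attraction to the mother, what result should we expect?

Solution. The arena retains the target but discards its everyday setting, and differences that need that setting can collapse. The rearing groups correspond to the two proteins, and nest odor to the carbon dioxide. If pups stay put without it, both groups will score near five minutes, and rearing will seem irrelevant. Unlike extra salt, the addition needed here would make conditions gentler.

That outcome is a suspicion for voles. It comes from 13-day-old mice, most of which may freeze on entirely clean bedding despite their mother's scent, probably because the surroundings are strange. Pilot the voles on both unused corncob and a mixture of 30 cc of their litter's soiled bedding per 100 cc of clean, evenly spread and replaced for every pup. Score immobility separately. If the mixture gets them moving, use it for both groups.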